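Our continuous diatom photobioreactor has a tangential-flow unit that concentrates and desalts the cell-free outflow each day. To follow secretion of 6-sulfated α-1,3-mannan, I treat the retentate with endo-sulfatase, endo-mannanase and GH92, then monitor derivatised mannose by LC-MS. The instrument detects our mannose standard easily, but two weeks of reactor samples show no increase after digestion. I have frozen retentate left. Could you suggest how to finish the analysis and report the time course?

Label those days inconclusive for now. A sensitive spectrometer cannot detect products that never formed. Tangential flow keeps other exudate polymers with the mannan, and the enzymes may be wholly inactive in that mixture.

The essential change is to put the frozen retentate through anion exchange before digestion. Try washing with 1.35 M NaCl and eluting with 2.5 M, confirm by acid hydrolysis which salt steps contain mannose, and desalt them. Digest with a heat-inactivated control beside each sample.

Your monitored mass also needs attention, since this digest yields mainly mannose-6-sulfate. Add an exo-acting mannose-6-sulfate sulfatase so that your existing method sees the product.

Subtract the controls and calibrate with identically digested pure mannan. Divide the eluted mass by the product of fractional recovery and the original outflow volume represented, measuring recovery across both membrane and column.

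The inhibitor is unidentified and the evidence is limited, so compare mannan spikes in purified sample and buffer. Report a blank day as "not detected" only when the gains agree, and otherwise purify further.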